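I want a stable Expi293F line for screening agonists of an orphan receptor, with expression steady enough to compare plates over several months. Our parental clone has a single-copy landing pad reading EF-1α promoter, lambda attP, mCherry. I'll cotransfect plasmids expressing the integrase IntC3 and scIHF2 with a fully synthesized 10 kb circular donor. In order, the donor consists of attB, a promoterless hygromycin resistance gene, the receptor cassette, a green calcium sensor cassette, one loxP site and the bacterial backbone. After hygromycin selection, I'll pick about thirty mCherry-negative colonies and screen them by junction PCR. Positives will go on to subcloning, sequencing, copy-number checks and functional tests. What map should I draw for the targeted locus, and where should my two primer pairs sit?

The donor is a circle with one attB, and the chromosome has one attP. A single crossover should insert all 10 kb between the promoter and mCherry, leaving a hybrid site at each end. Hygromycin resistance gains the promoter, while mCherry loses it but remains in the genome.

The loxP site might suggest that the backbone disappears, but that would require Cre and a second site. Neither is supplied. The integrase variant could conceivably act on the hybrid sites and reverse the insertion, but its expression should be transient, and selection would remove those cells.

The backbone does more than propagate the donor in bacteria. It stays beside the sensor, where it could encourage silencing, although that is only a risk and does not change the map. It probably also shares sequence with the two helper plasmids. Cotransfected DNA can recombine or join end to end, so a helper or second donor could enter the locus while leaving both outer junctions correct. Shared sequence alone should not give a false junction band, provided the partner primer is specific to the landing pad.

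The promoter could also be duplicated if any cassette or helper uses EF-1α. Even then, a short product joining it to the hygromycin gene should require the intended junction. Random promoter trapping combined with mCherry silencing could mimic the selected phenotype, but such colonies should fail these PCRs.

I would draw EF-1α, attR, hygromycin resistance, receptor cassette, sensor cassette, loxP, bacterial backbone, attL and promoterless mCherry, with the hybrid names assuming conventional attP orientation. The upstream pair should have its forward primer near the end of EF-1α and its reverse primer early in the hygromycin gene. The downstream pair should have its forward primer in the backbone end adjoining attB in the donor, pointing toward that site, and its reverse primer in mCherry. I would run parental DNA mixed with donor as a negative control, and include backbone and integrase targets in the planned copy-number check. I am confident of this map for a clean insertion, though some junction-positive clones may carry extra DNA.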